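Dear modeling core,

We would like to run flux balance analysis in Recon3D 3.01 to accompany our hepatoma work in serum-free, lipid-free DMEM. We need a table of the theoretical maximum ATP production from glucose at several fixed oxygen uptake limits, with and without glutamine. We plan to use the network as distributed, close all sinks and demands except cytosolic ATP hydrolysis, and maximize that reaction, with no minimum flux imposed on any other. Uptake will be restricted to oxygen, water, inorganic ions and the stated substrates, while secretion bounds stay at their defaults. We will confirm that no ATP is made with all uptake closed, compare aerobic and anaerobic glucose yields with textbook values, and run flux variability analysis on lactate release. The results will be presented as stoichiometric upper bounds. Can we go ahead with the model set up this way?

The lipid-free medium is the first thing I would wonder about, since a model required to grow can become infeasible when it lacks essential lipids or amino acids. Here, though, the objective is ATP hydrolysis and no other reaction has a required flux. Biomass production can sit at zero, so those missing nutrients do not matter. Closing the sinks should not deprive the model of cofactors either, because carriers such as NAD and coenzyme A are recycled and need no net supply at steady state.

My more serious concern with a network this large is that reversible reactions or transport loops could create energy, which an ATP objective would exploit. Your test with all uptake closed checks directly for that. A faulty route that operates only when substrate is present could pass that test, but the glucose comparisons address this possibility. I would expect about 2 ATP per glucose without oxygen and roughly 30 to 32 with ample oxygen, depending on the model's proton accounting and shuttle use.

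I also considered whether default secretion bounds are too generous. Under oxygen limitation, especially with glutamine, the solver may release products that hepatoma cells make in only small amounts. That would weaken a prediction of cellular behavior, but you are reporting stoichiometric upper bounds, for which leaving those routes available is appropriate. Open secretion also lets glutamine nitrogen leave the system, so its use should not be artificially blocked.

Several flux patterns may give the same maximum, making any one lactate value arbitrary. The maximum ATP value itself is unaffected, and your variability analysis will show how tightly lactate release is determined. Likewise, the absence of hepatoma-specific expression constraints is no obstacle, since adding them could only lower or preserve the ceiling you are calculating.

I am confident that this setup matches the table you want and that your planned checks cover the realistic ways it could mislead. Please go ahead as described.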